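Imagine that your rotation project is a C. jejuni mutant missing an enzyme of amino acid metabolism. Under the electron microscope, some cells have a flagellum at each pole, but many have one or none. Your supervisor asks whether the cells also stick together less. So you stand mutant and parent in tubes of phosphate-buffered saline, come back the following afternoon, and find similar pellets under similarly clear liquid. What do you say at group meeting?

You say that the question is still open, because the liquid you chose can decide the answer. Cells with a partial flagellar defect may settle perfectly well in saline. Plain Mueller-Hinton broth can hide the defect too.

What you should try is that broth with 0.002% Tween-20. That means ten microliters of a one percent stock in five milliliters of cells at an OD600 of 1.0. Set up triplicate glass tubes of parent, mutant and an aflagellate control. Read the top milliliter immediately, leave the tubes still on the bench, and read the top milliliter at 24 hours. The fall in OD, as a percentage of the starting value, is your autoagglutination. Look for the mutant to land between the other two. If you read only at 48 hours, it may have caught up.

Why detergent? Perhaps it loosens adhesion, though that has not been tested. The evidence for this recipe is narrow, so try all three liquids side by side, repeat under fixed conditions, and report all three.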